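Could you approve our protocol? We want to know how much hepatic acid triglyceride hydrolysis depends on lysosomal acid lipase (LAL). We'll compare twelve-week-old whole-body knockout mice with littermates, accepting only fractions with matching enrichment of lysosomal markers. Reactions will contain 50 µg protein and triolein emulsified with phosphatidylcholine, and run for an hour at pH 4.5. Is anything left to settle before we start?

Most people would worry that fatty knockout livers fractionate badly, but your marker criterion covers that. I am more interested in how much simpler your droplet is than the place where the enzyme normally acts. Surrounding components often provide extra contacts or hold a protein in its working position, so their absence can pass for the protein's unimportance. The protein Bcl-xL offers a warning: cut off its membrane anchor and its inhibition of a calcium channel can disappear, possibly because the membrane no longer orients it.

Your enzyme is intact, but its supporting surface is incomplete. That will depress the wild-type rate while sparing liver's other acid lipases. Knockouts could read close to 100% of controls, perhaps helped by compensation, and you would conclude that little depends on LAL.

Specifically, LAL needs negatively charged phospholipids, and phosphatidylcholine alone favours the other enzymes. Please switch to 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. First try the old and new emulsions on the same preparations, with vehicle, the LAL inhibitor Lalistat 2, or the broad inhibitor orlistat, both at 20 µM. Lalistat should spare the knockouts, and orlistat should suppress both genotypes. Then report LAL as vehicle minus Lalistat on the new emulsion, listing the resistant activity separately in absolute units.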